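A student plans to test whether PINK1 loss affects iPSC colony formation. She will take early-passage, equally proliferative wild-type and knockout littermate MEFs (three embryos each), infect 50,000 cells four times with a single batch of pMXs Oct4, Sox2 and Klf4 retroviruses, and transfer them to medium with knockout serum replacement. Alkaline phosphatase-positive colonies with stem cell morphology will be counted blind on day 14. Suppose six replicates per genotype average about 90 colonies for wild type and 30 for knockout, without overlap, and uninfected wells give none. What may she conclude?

Retroviral reprogramming was developed on mouse embryonic fibroblasts, and it relies on their being receptive to the virus, actively dividing and not yet senescent. Division matters particularly because pMXs vectors need mitosis to integrate. Her cells are early-passage MEFs with equal proliferation, so they meet those requirements.

Could the knockouts nevertheless receive less virus? Because a cell needs all three factors, roughly 30% lower delivery of each could cut colonies threefold. However, she uses one virus batch on littermate cells, four rounds of infection should push delivery towards saturation, and PINK1 has no established role in retroviral entry or integration. A deficit that large across three embryos is unlikely. A parallel pMXs-GFP infection would be an easy confirmation.

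The readout also relies on alkaline phosphatase marking emerging iPSC colonies. It appears before full pluripotency, but the morphology requirement and empty uninfected wells make it a reasonable measure of colony formation.

She may conclude that PINK1 loss reduces formation of alkaline phosphatase-positive, iPSC-like colonies about threefold at day 14, from 0.18% to 0.06% of starting cells. This supports a role for PINK1 in efficient reprogramming, while leaving open the mechanism, whether knockouts eventually catch up, and whether the colonies are fully pluripotent.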